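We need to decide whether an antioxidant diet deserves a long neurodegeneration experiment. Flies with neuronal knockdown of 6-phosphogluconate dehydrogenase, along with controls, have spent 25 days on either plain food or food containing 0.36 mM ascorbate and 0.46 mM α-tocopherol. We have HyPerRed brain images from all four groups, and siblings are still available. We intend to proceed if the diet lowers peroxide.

First confirm that HyPerRed still responds in all four groups at day 25. In permeabilized brains, try the larval starting doses of 600 µM peroxide followed by 10 mM pyruvate, and look for a rise and fall.

To see why, write fluorescence as F = B + S × h, where B is background from sensorless brains, S is the amount of working sensor, and h is brightness per molecule, which increases with peroxide. The diet comparison becomes

(Fdiet − B)/(Fplain − B) = (Sdiet/Splain) × (hdiet/hplain).

This reflects peroxide alone only when S is equal. Prolonged redox disruption can drive S toward zero faster than ageing does. If the diet preserved the sensor, protected brains could look brighter, and you would reject a useful treatment. Such sensor loss is sparsely documented, so the challenge must decide.

Count dark brains per group as unmeasurable, and use only ages at which every group is visible and responsive. For the late comparison, stain siblings for 4-hydroxynonenal, normalized to N-cadherin in a fixed region. Less lipid damage would support proceeding.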